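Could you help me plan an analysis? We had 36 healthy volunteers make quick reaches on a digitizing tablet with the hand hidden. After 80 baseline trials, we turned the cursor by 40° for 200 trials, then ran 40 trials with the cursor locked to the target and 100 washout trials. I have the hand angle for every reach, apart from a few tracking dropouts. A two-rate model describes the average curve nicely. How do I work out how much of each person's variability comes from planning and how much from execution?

Each reach is the sum of a slow state, a fast state and execution noise. Planning noise enters the states and carries forward, and the fast state's noise appears to grow with its magnitude. Holding it constant can inflate execution variance by roughly half and miss most fast planning variance, while still matching your average curve.

**1. Let fast planning noise scale.** This matters most. With states x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ, diagonal retention A, error sensitivities b and required compensation u:

```
y = cᵀx + v;  Var(v) = σ²
x_next = Fx + bu + gv + w
Cov(w) = Q = diag(s², s² + κ²x_f²)
```

Feedback trials use F = A − bcᵀ and g = (q−1)b. Locked-cursor trials use F = A, g = qb and u = 0. Fit q, the anticipated fraction of execution noise, between zero and one.

**2. Maximize each volunteer's likelihood.** Track state mean m and covariance P with this Kalman filter:

```
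S = cᵀPc + σ²;  y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Replace x_f² with m_f² + P_ff, and set K = 0 for dropouts.

**3. Compare AIC with two κ = 0 rivals.** One has constant execution variance, and the other has σ² + λ²(previous error)². Expect modest differences.

**4. Use the clearer test.** Subtract each person's noise-free trajectory, rather than taking filter innovations. Compute variance and lag-one autocovariance in 21-trial moving windows, average across people, and compare with identically processed simulations of each model. After rotation onset, persistent planning noise raises autocovariance. Error-dependent execution noise lowers it by provoking opposite corrections, and also predicts a washout variance spike.

**5. Report and verify.** If scaling wins, give σ², s², κ, q and trial-averaged fast planning variance, which may include deliberate re-aiming. Avoid a single planning percentage, since the share changes. The evidence for scaling is limited, so simulate and refit under all three models to check precision and bias.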